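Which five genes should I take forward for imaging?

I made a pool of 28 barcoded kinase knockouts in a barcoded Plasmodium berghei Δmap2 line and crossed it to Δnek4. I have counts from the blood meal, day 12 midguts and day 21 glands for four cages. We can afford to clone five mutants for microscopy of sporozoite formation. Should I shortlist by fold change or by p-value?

Every mutant in your pool carries one map2 deletion barcode and one kinase barcode, so the background should make up half your reads wherever it is harmless. Check that before ranking by either measure.

For each cage and stage, divide background reads by background plus target reads. With Δmap2, expect blood to sit tightly at 50%, while midguts and glands come out lower and disagree between cages. Do not write that off as bad sequencing. The deletion is suspected of impairing sporozoite development, the very process you want to image, so either ranking could favor defects that depend on the double mutant. The evidence is limited, and your own shares are the best guide to severity.

If you see that pattern, treat the shortlist as provisional. Recalculate frequencies using only kinase reads, and compare each cage with its own blood meal. This removes the inflation caused by lost background reads, but it leaves genetic interactions in place.

Before spending your five clones, repeat the pool in Δhap2, verify that its share holds through the glands, and choose genes that are consistently depleted there.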